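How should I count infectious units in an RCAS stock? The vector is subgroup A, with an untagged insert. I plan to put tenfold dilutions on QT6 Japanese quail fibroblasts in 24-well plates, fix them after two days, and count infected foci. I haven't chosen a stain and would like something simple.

**Best answer.** The usual worry is whether the vector can enter these cells, but they are susceptible to subgroup A.

Any count of this kind also presumes that the host makes none of the marker, since whatever a stock makes by itself gets counted too. Certified chick embryos often fail that test. Their inherited proviruses produce Gag in patches resembling clones, unevenly across a flock, which is why people map infection there with subgroup-specific envelope reagents.

For that to happen, the cells must carry those chicken loci. Yours come from Japanese quail, which lack them, so ordinary Gag staining is right. Stain p19 with AMV-3C2, choose a dilution with well-separated foci, and divide the count by the millilitres of undiluted stock that the well received.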